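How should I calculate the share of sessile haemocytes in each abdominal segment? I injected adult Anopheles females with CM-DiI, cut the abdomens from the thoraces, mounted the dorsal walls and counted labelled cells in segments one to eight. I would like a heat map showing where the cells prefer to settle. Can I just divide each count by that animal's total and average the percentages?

Best answer: Get new segment-one counts first. Removing the abdomen tears flight muscle, which then takes up CM-DiI and glows enough to hide neighbouring haemocytes. That lowers the first segment's share and inflates all the others.

Label a fresh batch, chill each female and lay her uncut on a slide, back upwards and wings aside. Count segment one through the dorsal cuticle. Only then dissect her for the remaining segments and calculate your percentages. There is no established factor for repairing the old counts, although you could use them for a map that explicitly excludes segment one.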